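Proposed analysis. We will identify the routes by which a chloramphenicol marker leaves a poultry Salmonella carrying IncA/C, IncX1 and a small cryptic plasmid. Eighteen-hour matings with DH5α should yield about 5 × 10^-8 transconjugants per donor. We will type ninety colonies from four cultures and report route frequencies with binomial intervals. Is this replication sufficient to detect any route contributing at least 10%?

Review. The calculation treats rare outcomes collected through one host as a random draw from all outcomes. Where recovery depends on the host, however, a larger sample merely narrows the interval around a host-specific figure. A transposition product could be nearly absent from DH5α yet common elsewhere, and your statistics would appear to exclude it.

Such recipient dependence can occur even between recA⁻ E. coli strains. Its basis is unknown and the record across laboratories is uneven, so the proposal should test it.

Detecting a class of proportion p with 95% probability takes ln(0.05)/ln(1−p) independent colonies, or 29 for 10%, and holds only for the recipient sampled. Spend your ninety as thirty each from DH5α, HB101 and a counterselectable non-K-12 strain, spread over parallel matings with all four cultures. Score the marker and all three replicons, confirm structures against the donor's, and give intervals per recipient without calling them natural rates.

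Please also budget for transforming each product into one plasmid-free host and re-mating into a common recipient and the original. A marked increase would suggest that your initial frequency was limited by rearrangement.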